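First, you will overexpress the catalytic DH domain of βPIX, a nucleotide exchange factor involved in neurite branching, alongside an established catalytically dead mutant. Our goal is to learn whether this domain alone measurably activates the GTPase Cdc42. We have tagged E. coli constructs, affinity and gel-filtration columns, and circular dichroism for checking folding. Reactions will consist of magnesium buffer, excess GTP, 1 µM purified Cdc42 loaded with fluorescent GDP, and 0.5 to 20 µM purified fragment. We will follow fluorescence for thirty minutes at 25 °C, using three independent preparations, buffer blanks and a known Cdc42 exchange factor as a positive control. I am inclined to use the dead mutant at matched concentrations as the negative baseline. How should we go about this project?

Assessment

Expression in E. coli separates the DH domain from the partners that would complicate a cellular experiment. The bacteria have no endogenous βPIX or Rho-family signaling, and the fragment lacks the coiled coil through which full-length βPIX associates with itself. Neither preparation should therefore bring an active exchange factor into the reaction, and the mutant has no native exchange activity to suppress.

Purification could still leave aggregates, imidazole or a chelator. A chelator would matter because removing magnesium releases GDP from Cdc42 and mimics catalysis. Gel filtration removes small solutes and large aggregates, however, and the reaction buffer supplies magnesium. Remaining effects of storage buffer, light scattering or total protein should appear with the matched mutant too. Circular dichroism will flag gross misfolding, while three independent preparations guard against one misleading batch.

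In the reaction, released fluorescent GDP is replaced by excess GTP, so rebinding should be negligible. The mutant might retain slight activity, or bind Cdc42 and slow its spontaneous nucleotide release, which would shift the baseline at 20 µM. Either behavior would show as a concentration-dependent departure from the buffer blanks, so it could not silently create or conceal an effect. Photobleaching is likewise shared with those blanks.

An isolated DH domain may also be a weak catalyst. The titration reaches a twentyfold excess over Cdc42, and thirty minutes allows a modest acceleration over slow intrinsic release to become visible. The known exchange factor establishes that the loaded Cdc42 can respond. A flat titration with folded protein and a working positive control would thus be a valid finding of no measurable activity under these conditions, which is within the question being asked.

The project should proceed as planned, with the dead mutant at matched concentrations as the negative baseline. The existing controls very likely cover the plausible artifacts. An exchange rate that rises with wild-type concentration, above both mutant and buffer across preparations, would show that the domain alone activates Cdc42.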